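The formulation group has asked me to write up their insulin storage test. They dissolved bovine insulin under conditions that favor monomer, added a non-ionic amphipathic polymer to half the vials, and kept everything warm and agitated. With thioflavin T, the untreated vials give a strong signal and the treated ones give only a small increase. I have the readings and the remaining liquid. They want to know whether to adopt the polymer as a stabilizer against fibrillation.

These readings arise when dye settles into grooves on fibrils, so a weak signal could mean either few fibrils or inaccessible grooves. Aβ42 monomer in non-ionic amphipol can fibrillate extensively while staying dim, perhaps because polymer sticks along the fibrils. The same amphipol keeps oligomers preformed in detergent free of fibrils, with much the same readout. Our polymer went in at the monomer stage, so that small increase bothers me.

I cannot assume insulin behaves like Aβ42, and this polymer may really protect it. To find out, I will take treated and untreated vials of equal age for negative-stain electron microscopy, alongside polymer alone. I will start with roughly 15 μM protein, a minute on glow-discharged carbon, and 0.75% uranyl formate, then survey several fields per grid.

Plentiful fibrils in treated vials would mean the assay flatters the polymer. Their absence would justify checking the soluble insulin by size exclusion and NMR. If the group wants a number, I will spin down aggregates and report 1 − (supernatant concentration / total concentration). Today I can confirm only lower fluorescence.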